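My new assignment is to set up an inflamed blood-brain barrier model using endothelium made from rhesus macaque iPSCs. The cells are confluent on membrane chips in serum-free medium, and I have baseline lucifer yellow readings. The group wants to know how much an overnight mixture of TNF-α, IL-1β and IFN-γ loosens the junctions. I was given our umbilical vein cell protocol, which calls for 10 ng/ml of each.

Dye passage only tells me about junctions if cells still cover the membrane. Serum-free human EECM-BMEC-like layers activate around 10 pg/ml per cytokine, mostly break down around 25, and lose cells by 50 to 100. My protocol is a thousand times that activating dose. Those figures describe one human line, and the reason for its sensitivity is untested, so I have to find the macaque range myself.

I'll treat the apical side overnight with 0, 1, 10, 25, 50 and 100 pg/ml each, going higher only if the cells stay intact and unresponsive. My first observation will be live phase contrast across the whole membrane, logging gaps as smaller or larger than a cell. After fixation, I might blame holes on staining.

For the one-hour dye assay, Ps is the amount collected divided by the product of input concentration, time and area. Coated blanks give Pm, and 1/Pe = 1/Ps − 1/Pm isolates the cells. I'll compare Pe, ICAM-1 and nuclear counts with same-day controls and list every ruined chip. I want a dose that raises Pe and ICAM-1 with the cells still present.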